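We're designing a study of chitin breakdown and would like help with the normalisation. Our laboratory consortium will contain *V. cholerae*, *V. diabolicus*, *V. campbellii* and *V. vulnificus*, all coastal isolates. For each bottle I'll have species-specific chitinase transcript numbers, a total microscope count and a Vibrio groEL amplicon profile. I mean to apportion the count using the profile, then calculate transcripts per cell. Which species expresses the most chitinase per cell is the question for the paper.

Your comparison depends on the denominators, and raw groEL shares will distort them. At around one cell in ten, *V. cholerae* and *V. vulnificus* each collect slightly more than two reads in ten, so their expression per cell would appear roughly halved. *V. diabolicus* is underread severalfold and would look correspondingly more active. A second groEL copy may play a part in the inflation, but it is not a proven cause or a usable correction factor.

Before starting the bottles, combine counted cells of the four isolates in equal parts and in several lopsided ratios. Take replicates through your intended extraction and PCR. Replicate bottles alone cannot reveal the error.

Then try the following conversion. Set E = read share / cell share for each species in the equal mixture. For any other sample with read shares r, estimate cell share as (r/E) / Σ(r/E). Because this presumes stable relative efficiencies, it must first reproduce your lopsided ratios.

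If it does, multiply the corrected shares by the microscope count and divide transcripts by those numbers. If it doesn't, publish transcripts per bottle beside read shares, note that the two inflated species may be overstated, and leave out the per-cell ranking.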